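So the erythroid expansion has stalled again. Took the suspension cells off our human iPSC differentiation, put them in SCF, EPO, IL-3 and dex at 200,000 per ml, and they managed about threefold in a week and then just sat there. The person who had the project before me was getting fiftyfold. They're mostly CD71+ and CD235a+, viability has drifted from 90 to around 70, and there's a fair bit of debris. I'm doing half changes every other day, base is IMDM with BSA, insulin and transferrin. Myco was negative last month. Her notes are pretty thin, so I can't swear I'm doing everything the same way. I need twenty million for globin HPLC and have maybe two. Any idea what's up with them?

My best bet is that they're maturing instead of expanding. If most are already CD235a+, they may have only a few divisions left, and iPSC erythroid cells, especially the primitive wave, often die at that point. These are the causes I'd consider, likeliest first:

- The starting cells are too mature. Collect at two or three timepoints, starting a few days earlier, and favour harvests rich in CD34+CD43+ or CD34+CD45+ cells with little CD235a. Try gently dissociating the adherent layer or EBs too.
- The medium is too lean. Your recipe lists no lipids, and BSA lots vary. Add a lipid and cholesterol supplement, and check that the transferrin is holo, at around 200 to 500 µg/ml.
- The SCF or dex is weak. Use fresh aliquots, with SCF at 100 ng/ml, EPO at 2 to 3 U/ml, IL-3 at 5 ng/ml and dex at 1 µM. Dose for the whole volume at each feed, and stay below a million cells per ml.

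To tell them apart, do a cytospin and stain for CD117 today. Small cells with condensed nuclei, little CD117 and a red pellet mean they've matured and won't restart. Large CD117+ blasts point to the medium. Then split your next harvest between your current mix, your base with lipids and fresh factors, and StemSpan SFEM II with fresh factors, counting on days 3 and 6. If you can, run cord blood CD34+ cells alongside, since good growth there puts the blame on your starting cells.

If nothing helps, thaw an earlier iPSC passage and pool several differentiations. Her order history may also reveal a supplement the notes missed.

Before scaling up, ask whoever runs the HPLC whether they really need twenty million. One or two million well haemoglobinised cells is often enough, so if your pellet is red, wash it in PBS and freeze it at minus 80 now, before you lose more.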